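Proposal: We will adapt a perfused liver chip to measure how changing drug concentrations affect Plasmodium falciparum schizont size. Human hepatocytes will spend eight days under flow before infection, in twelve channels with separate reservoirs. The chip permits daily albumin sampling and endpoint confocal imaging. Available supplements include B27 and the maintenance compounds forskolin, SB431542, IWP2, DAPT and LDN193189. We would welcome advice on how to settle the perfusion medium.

Review: Your device makes the host easy to monitor and the parasite laborious, which invites optimising a complex recipe on a stand-in. Doing so rewards whatever combination raises the convenient signal, whether or not the real endpoint follows. Pooling everything with a good individual record is no safer, because each component changes the setting in which the others act.

Albumin would probably steer you towards all five compounds, since together they preserve differentiation. In static cultures, that combination supports schizonts no better than B27 alone, and probably worse, even though three of its members are useful separately. With no established mechanism, I cannot say whether flow will alter this. The danger is a chip with handsome tissue and parasites already so small that drug effects are hard to resolve.

Build the perfusate by single additions, and make schizont measurements the test of each. Start with serum-free Williams' E and B27. As size is your endpoint, try 0.5 µM IWP2 first and 5 µM DAPT in other channels, giving four channels to each and four to the base. Begin the day after seeding, renew reservoirs daily, and restore treatment after inoculation. Use one donor and sporozoite batch per run, and measure HSP70-defined area on days five and seven, as day three is too early. Even the pairing of IWP2 with DAPT is untested, so adopt it only if it beats the base and the better of the two alone.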